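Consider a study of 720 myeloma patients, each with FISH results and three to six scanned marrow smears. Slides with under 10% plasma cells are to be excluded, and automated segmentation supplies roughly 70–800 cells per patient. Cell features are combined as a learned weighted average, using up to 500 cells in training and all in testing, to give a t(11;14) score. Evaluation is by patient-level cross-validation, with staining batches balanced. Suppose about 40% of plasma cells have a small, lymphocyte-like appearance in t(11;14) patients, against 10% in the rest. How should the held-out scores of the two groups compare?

Learned weighted averaging was developed for collections of items that share one label, with only some items carrying the signal. It relies on informative items being present in the sample and on their frequency or appearance differing between classes. These smears fit well, since even a 70-cell sample would contain about 28 lymphocyte-like cells in a t(11;14) patient and about seven in another patient.

Segmentation might recover different numbers of cells from different subtypes, letting yield masquerade as morphology. However, a weighted average is normalised, so doubling the number of similar cells leaves it unchanged. Count mainly affects precision, which is also why training on up to 500 cells and testing on all should cause little shift. At 70 cells, the sampling error is roughly six percentage points around 40% and four around 10%, well below the 30-point gap. Low yield would therefore broaden the scores somewhat without erasing or creating that difference.

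Selective loss could matter more, because a segmenter developed on typical plasma cells may miss those resembling lymphocytes. Yet losing half of those cells in both groups would still leave about 25% against 5%. Removing the contrast would take near-total loss, or about sixfold poorer relative recovery of the same cell type in t(11;14) patients alone. Nothing described suggests either, particularly with staining batches balanced.

The held-out t(11;14) scores should therefore be clearly higher in patients with the translocation, giving an AUC well above 0.5. Some overlap is expected because individual patients will vary around 40% and 10%, and the exact AUC depends on that spread. The separation would reflect cell morphology, and would apply to patients whose smears meet the 10% plasma cell threshold.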